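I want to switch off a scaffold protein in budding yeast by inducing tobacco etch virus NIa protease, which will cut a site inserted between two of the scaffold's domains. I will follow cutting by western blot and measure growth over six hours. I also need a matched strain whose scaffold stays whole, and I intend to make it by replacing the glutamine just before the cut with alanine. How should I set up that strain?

I need to see that this scaffold resists cutting before I interpret its growth curve. Arabidopsis EML2 with the same P1 substitution is still cleaved by other potyvirus NIa proteases in leaves. For my enzyme in yeast, that is a risk to check. If both strains were cut and both stopped growing, I could wrongly blame protease toxicity.

I will tag both ends of the original and mutant scaffolds, since one product may hardly accumulate. Each gets active protease and, separately, a catalytically dead version, with the medium and induction time of the growth assay. Then I will probe for both tags and look for fragments. A strong full-length band cannot tell me that none of the protein was cut.

If the mutant yields pieces about the size of the original's, only with active enzyme, I will first try alanines at both P2 and P1, the two positions before the cut, and repeat the blot. If the original is well cut and the single mutant yields no pieces, I will keep that strain and start the growth measurements.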